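Procedures that isolate something also tend to remove its loosest components, which then appear never to have belonged.

A kinase washed on beads keeps hold of its substrate but probably loses its ADP. Fresh ATP can then release it without help, so the regulators of that release seem dispensable unless ADP is restored.

Similarly, a protein that forms foci in mildly heated yeast can be missing from centrifuged stress granules while standard markers remain. It probably detaches during lysis, and crosslinking beforehand can recover it.

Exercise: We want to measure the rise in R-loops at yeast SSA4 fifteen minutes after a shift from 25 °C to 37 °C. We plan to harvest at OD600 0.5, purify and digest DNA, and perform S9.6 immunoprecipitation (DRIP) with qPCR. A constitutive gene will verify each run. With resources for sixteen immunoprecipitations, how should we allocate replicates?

Solution: Replication helps only if the target reaches the detector, and this target must first come through isolation unsecured. The induced RNA corresponds to the ADP or the departing granule protein, and the constitutive hybrids to the markers. Eight heated and unheated pairs could agree closely on a false absence.

DRIP can overlook acute induction even when its control succeeds, probably because the new hybrids are unstable. Evidence is narrow, so treat this as a risk for SSA4. Unlike ADP, the hybrids cannot be restored afterwards.

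Spend the samples on crosslinked immunoprecipitation of FLAG-tagged RNase H1, which binds hybrids in cells. Run four independent replicates of four conditions: tagged and empty-vector strains, each shifted and unshifted. Fix before pelleting, with 1% formaldehyde for ten minutes at culture temperature. Require an induced rise exceeding both the shifted empty-vector and intergenic signals. Report percent input without normalising to the constitutive gene, which heat may repress.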